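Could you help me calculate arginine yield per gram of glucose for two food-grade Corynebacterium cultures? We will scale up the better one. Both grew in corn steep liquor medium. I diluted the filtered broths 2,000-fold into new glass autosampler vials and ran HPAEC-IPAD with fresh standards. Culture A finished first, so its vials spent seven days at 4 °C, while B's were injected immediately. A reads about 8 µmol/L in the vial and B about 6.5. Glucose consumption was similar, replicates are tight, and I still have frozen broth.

What stands out is that your apparent winner spent a week longer in glass. Arginine is barely retained in this separation, and unwashed glass contributes a co-eluting peak that grows with storage. People tend to expect adsorption, but the net error runs upward: roughly half a micromole per liter at first, and two or three after a refrigerated week. That could explain your whole difference. Your dilution turns each extra µmol/L into 2 mmol/L of broth arginine, and neither tight replicates nor fresh standards protect you.

I would proceed as follows.

1. Test the vials first, since those estimates come from limited evidence. Put pure water in your glass vials and in polypropylene ones. Inject some immediately and others after seven days at 4 °C. Convert the peak to apparent arginine, b.

2. Judge the old readings. Their bias is about 100b/C percent, where C is the true concentration in the vial. You need C above 20b to stay under 5%.

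3. Dilute both frozen broths again, using polypropylene for samples, standards, and blanks, and run them together. This is the step most likely to change your ranking. If you must use glass, soak it in detergent for 12 hours, rinse thoroughly with pure water, and dry it at 80 °C. Inject promptly, because the benefit during storage is unproven.

4. Stay within your verified range, such as 1.5–30 µmol/L with a quadratic fit. Include standards in each run, since the electrode's response falls within days.

5. Run uninoculated medium alone and spiked at three levels, aiming for 90–110% recovery. Corn steep liquor can contribute several mmol/L of false arginine. Do not subtract it as a constant, because cells appear to consume the interferent.

6. If the medium gives a peak, measure medium and broths by reversed phase with a gradient of 0.4% heptafluorobutyric acid and acetonitrile, using charged aerosol detection. Dilute less, as its quantification limit is about 10 µmol/L.

7. Subtract confirmed starting arginine from confirmed final arginine, both corrected for dilution, and divide by the glucose consumed per liter. Choose your culture on those yields.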